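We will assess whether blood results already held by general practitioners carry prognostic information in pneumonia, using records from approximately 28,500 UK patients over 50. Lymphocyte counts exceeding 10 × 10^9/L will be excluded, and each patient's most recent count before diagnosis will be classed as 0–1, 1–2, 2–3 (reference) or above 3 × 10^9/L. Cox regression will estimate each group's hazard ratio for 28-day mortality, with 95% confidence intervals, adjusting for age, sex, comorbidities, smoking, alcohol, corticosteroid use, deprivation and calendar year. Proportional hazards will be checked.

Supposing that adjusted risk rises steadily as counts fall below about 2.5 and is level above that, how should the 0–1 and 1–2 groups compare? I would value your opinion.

Cox regression was developed for survival data with a defined starting point, predictors known at that point and reasonably stable hazard ratios. These records fit that pattern: diagnosis starts the clock, the count precedes it, little follow-up should be lost in 28 days, and proportionality will be checked. Grouping a predictor adds a further assumption, namely that averaging within bands does not conceal an important peak or reversal in risk.

Whole-number boundaries are arbitrary, so they could conceivably create or exaggerate an association. That is chiefly a danger when boundaries are chosen after inspecting outcomes, or when the underlying curve is irregular. Here they are fixed in advance, and risk rises steadily below about 2.5. Every count in the lowest band therefore carries a higher adjusted risk than every count in the next, and averaging cannot reverse that order. Different boundaries would alter the numerical ratios without creating the trend. The reference band does include slightly elevated risk between 2 and 2.5, but this modestly reduces both ratios and leaves their order intact.

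Counts in the 0–1 band will probably cluster towards its upper end, so the two groups may be closer than their midpoints suggest. Erasing the difference would require both groups to sit almost at 1, which is implausible because counts throughout 1–2 are common.

Both groups should therefore have hazard ratios above 1 relative to the 2–3 group, with the 0–1 group highest and the 1–2 group showing a smaller excess, even though much of that band is conventionally normal. The group above 3 should lie near 1, or marginally below it. The 0–1 estimate will probably have a wider confidence interval than the 1–2 estimate because it contains fewer patients. The size of the gap depends on the steepness of the curve, and the planned analysis is suitable for estimating it.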